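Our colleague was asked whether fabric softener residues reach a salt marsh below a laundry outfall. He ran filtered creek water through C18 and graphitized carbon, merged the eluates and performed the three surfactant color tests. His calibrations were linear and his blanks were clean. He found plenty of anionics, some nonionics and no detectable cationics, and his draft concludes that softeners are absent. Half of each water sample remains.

Results like these can arise whenever abundant anionics share a vial with cationics. The two probably pair up, leaving little cationic surfactant free to bind dye. His cartridges had partly separated them, with anionics mainly on C18 and cationics mainly on carbon, but merging the eluates brought them back together. Clean blanks and single-surfactant calibrations cannot reveal this. His nonionic value is also uncertain, because cationics can raise the cobalt thiocyanate response.

No calculation will rescue the merged extract, so he should use the remaining water. He should pass it through C18, load the collected flow-through onto carbon and elute into separate vials. After drying each eluate and redissolving it in a measured volume of water, he should run all three tests on both, with cartridge blanks. For each class, he then multiplies each extract's concentration by its volume, adds the two amounts and divides by the sample volume.

He should also spike replicate extracts with cationic standard to look for residual masking. For now, the claim that softeners are absent should be withdrawn.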